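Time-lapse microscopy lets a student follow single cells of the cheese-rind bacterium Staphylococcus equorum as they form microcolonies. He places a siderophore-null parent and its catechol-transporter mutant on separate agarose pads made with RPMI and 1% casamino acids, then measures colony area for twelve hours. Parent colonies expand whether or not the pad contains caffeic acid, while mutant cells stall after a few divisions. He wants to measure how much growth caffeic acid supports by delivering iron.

Cast the pads without casamino acids, and validate them before testing caffeic acid. If RPMI alone gives too little growth even with iron, add the lowest adequate amount of filter-sterilized purified amino acids, including any the strains cannot make.

**1. Why can the original pads mislead him?**

The hydrolysate can contain catechol-like molecules that bring iron in through catechol transporters. A pad with no added ligand may thus feed the parent while the mutant starves, concealing any help from caffeic acid. Measuring area in place of turbidity does not change this. Support comes from only two staphylococcal species, and the active molecule is unidentified, so he needs to check his own materials.

**2. Which pads would reveal the problem?**

He should omit caffeic acid and prepare four kinds: RPMI alone, RPMI with hydrolysate, and each of these with about 20 µM FeCl₃. He seeds washed cells of each strain at matching densities. If hydrolysate favors the parent and iron lets the mutant catch up, a hidden carrier is likely. Restoring the transporter gene should then restore growth on hydrolysate pads. Continued stalling with iron points to a different defect.

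**3. How does he obtain a trustworthy measurement?**

On the final pads, both strains must grow poorly without ligand and well with excess iron, and a known usable catechol must rescue only the parent. If hydrolysate proves indispensable, he cannot assume that Chelex removes its organic carriers. He should keep to one lot and titrate an iron-withholding agent until those conditions hold. Heat-inactivated horse serum at 0.05–0.2%, with 50–200 µM norepinephrine for rescue, is a starting point that needs adjusting for pads.

For each strain, he then subtracts mean colony area without caffeic acid from mean area with it at the same time point. The transporter is implicated if this increase falls in the mutant and recovers with complementation.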